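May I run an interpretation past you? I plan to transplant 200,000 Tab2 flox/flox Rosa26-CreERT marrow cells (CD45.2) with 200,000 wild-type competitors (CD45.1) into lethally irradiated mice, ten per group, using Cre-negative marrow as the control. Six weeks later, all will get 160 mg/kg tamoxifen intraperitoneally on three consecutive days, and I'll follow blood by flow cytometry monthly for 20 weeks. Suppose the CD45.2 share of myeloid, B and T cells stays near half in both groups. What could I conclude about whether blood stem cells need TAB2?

You could conclude that engrafted blood stem cells have no major need for their own TAB2 to sustain myeloid, B and T cell output over those 20 weeks, even against wild-type competitors.

My first thought with a flat result from an inducible knockout is whether cells that escaped deletion are holding the numbers up. But how many would that take? Escapers have no advantage over the CD45.1 competitors, so if deleted cells were lost, both populations would fill the space in proportion. Starting from equal shares, 80% deletion of an essential gene would take CD45.2 down to roughly 17%, and even 50% deletion would take it to roughly 33%. With ten mice per group, each compared with its own starting level, you should see either drop. Staying near half would require deletion to have largely failed, which is unlikely with Rosa26-CreERT in marrow after three substantial tamoxifen doses. The usual PCR for the deleted allele in sorted CD45.2 cells at the end will document it, but ordinary incomplete deletion would not hide a strong requirement.

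Is the follow-up long enough? Lymphocytes can linger for months, but granulocytes turn over within days, so a steady myeloid share means continuing production. By 20 weeks after deletion, following a transplant, I would expect a serious stem cell defect to be showing there. Both groups get the same irradiation and tamoxifen, and any Cre toxicity would push the test group down, so it would not make needy cells look healthy.

Because you delete after engraftment and the host is wild type, the claim concerns maintenance within the blood cells themselves. I would write that TAB2 is cell-intrinsically dispensable for maintaining multilineage blood production in established competitive chimeras over 20 weeks.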